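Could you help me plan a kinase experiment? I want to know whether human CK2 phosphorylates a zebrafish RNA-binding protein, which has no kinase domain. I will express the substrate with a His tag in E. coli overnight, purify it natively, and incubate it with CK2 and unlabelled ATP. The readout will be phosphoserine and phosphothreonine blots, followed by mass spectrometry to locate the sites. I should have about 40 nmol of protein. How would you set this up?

Begin by measuring what your substrate carries before it meets CK2. Blots and site maps show phosphate whenever it was added, and a protein without a kinase domain can leave E. coli already phosphorylated. Arabidopsis AtUBP1b does, on serine, threonine and tyrosine. The evidence stops at that one protein, so yours needs its own check.

1. Treat 10 nmol of substrate with 2000 units of lambda phosphatase in 50 µL of buffer containing 2 mM MnCl2, for 1 hour at 30 °C. Treat a known phosphoprotein alongside it to confirm that the enzyme and antibodies work.

2. Blot about 5 µg per lane, treated and untreated, with both antibodies. Cleanup may be incomplete. On unquantified blots, AtUBP1b's lower band clears, while its upper band keeps some signal even with twice the enzyme. Nobody can yet promise that tyrosine is cleared.

3. Choose your substrate from that blot. If the untreated protein is blank, use it, remembering that these antibodies miss tyrosine and some other sites. If treatment removes the signal, the phosphate is real, so use treated protein after removing or inhibiting the phosphatase. If signal persists, it could be resistant phosphate, incomplete digestion or nonspecific binding. Use mass spectrometry or a Phos-tag gel to tell phosphate from antibody background before calling the protein unphosphorylated.

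4. Split the chosen preparation into two reactions, identical except that one lacks CK2. This is the step that matters most, whatever the first blot shows. Another batch cannot stand in, because its background may differ.

5. Load equal amounts of both reactions on every blot, and submit both for mass spectrometry with identical processing.

Credit CK2 only with signals or sites that rise above the no-kinase sample, and leave any site that is equally strong in both off its list.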